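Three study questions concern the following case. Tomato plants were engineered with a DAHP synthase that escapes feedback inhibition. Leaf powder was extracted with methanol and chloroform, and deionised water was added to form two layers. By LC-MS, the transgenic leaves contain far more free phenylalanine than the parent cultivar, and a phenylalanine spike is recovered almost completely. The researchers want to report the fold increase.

Deionised water was used on leaves likely to be rich in arogenate.

1. Why does that matter? Without buffer, roughly half the arogenate becomes phenylalanine. The parent has little, so the fold increase is exaggerated.

2. Does the spike rule this out? No, it tests for loss and misses newly formed phenylalanine.

3. What should change? Form the layers with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and keep the redissolved extract alkaline with 1 mM NaOH. Use zwitterionic HILIC to separate phenylalanine from arogenate, which mimics it inside the mass spectrometer.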